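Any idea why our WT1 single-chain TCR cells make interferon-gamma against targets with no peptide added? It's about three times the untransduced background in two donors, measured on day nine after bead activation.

My best bet is tonic signalling from the single chain, amplified by recent bead activation, unless your targets express WT1 and the restricting HLA. The quickest test is an overnight plate of T cells alone, with HLA-negative targets, and with your usual targets with or without class I blockade. Include untransduced and irrelevant-TCR cells, plus peptide-pulsed targets for scale.

1. Tonic signalling gives interferon-gamma without any targets. Remove the beads, rest the cells for two to three days in low IL-2, and repeat around day 14. If it persists, lower expression or stabilise the variable domains, with a two-chain receptor as the fallback.
2. Recognition of endogenous WT1 needs the right HLA and would be good news. Many leukaemia lines express it, so check by qPCR and confirm that WT1 knockout removes the response.
3. Cross-reactivity with another peptide needs HLA but survives WT1 knockout. Test several HLA-matched, WT1-negative lines, as a reproducible response may mean changing receptor.
4. Mispairing with endogenous α can create new specificities. Suspect it if the response disappears after TRAC knockout, using a guide that spares your construct.

Check absolute amounts too. Three times a tiny background matters little if it is only a percent or two of the peptide response and fades with rest.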